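When different objects behave identically in the only test you apply, you see one object, and usually the one you came looking for.

Take the mapping of transcription starts. You leave out a nucleotide so that the polymerase stalls, then work backwards from RNA length. But stalling is imperfect. An RNA that starts late and stops late can equal one that starts early and stops on time, so you may report a start that is never used.

Or take an oligonucleotide drug with a fatty tail. Sort plasma by size and the drug emerges where albumin does, apparently identifying its carrier. Yet it can emerge there from plasma lacking albumin, perhaps riding on scarcer proteins of similar size. The chemistry differs, but neither length nor size establishes identity.

Now try a prediction.

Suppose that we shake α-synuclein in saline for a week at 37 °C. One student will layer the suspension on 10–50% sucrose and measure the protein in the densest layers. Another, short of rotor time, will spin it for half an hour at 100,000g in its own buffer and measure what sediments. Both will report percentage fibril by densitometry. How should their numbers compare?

You might expect agreement. But those dense layers, like the RNA band and the plasma peak, accept anything that travels that far. In the related protein γ-synuclein, dense oligomers can reach 50% sucrose while staying suspended during the second student's spin. If our reaction contains such particles, the first student's number will be higher, with oligomers booked as fibrils. For α-synuclein, that needs testing.

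So have them join forces. Pellet and quantify fibrils first, confirming that the spin clears a fibril control. Don't call the supernatant monomer. Put it on the gradient at 113,000g for 4 hours, alongside fresh monomer. Check by electron microscopy that anything at the bottom is nonfibrillar, then count all protein below the monomer zone as oligomer.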